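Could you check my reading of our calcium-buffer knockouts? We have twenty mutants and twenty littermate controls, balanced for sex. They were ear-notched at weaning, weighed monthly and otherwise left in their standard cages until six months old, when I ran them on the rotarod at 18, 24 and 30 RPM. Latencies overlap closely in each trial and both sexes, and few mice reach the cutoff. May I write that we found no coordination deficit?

The usual first move is to compare latencies between genotypes across speeds, and here that is right. A null becomes ambiguous when mice have had earlier rotarod sessions, even on another protocol, because practice may let impaired animals catch up. Yours had only been notched and weighed, so they brought no training to the test.

Fit genotype, speed, their interaction and sex, with mouse as a random effect. Report that coordination did not differ detectably on this test at six months, giving the genotype difference and its confidence interval. You need no extra cohort or task.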